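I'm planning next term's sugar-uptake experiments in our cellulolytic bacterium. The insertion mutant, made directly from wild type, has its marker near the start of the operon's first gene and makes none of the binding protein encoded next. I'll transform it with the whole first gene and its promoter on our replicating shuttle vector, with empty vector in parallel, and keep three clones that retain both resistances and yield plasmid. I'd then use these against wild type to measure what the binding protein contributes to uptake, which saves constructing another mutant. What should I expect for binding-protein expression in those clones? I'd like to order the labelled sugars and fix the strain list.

The missing binding protein suggests that the insertion is polar. Supplying the first gene from a plasmid should replace that gene's product while leaving the downstream gene silent. That holds only if the plasmid and chromosome stay separate and the first gene doesn't encode an activator of some downstream promoter.

How much sequence do they share? With the marker near the start, almost the whole gene, probably around a kilobase, lies downstream of the insertion and matches the plasmid. A single crossover there would place the plasmid's promoter and an intact first gene directly ahead of the binding-protein gene, bypassing the block. The original marker would remain, the vector marker would remain, and free plasmid copies could persist. Such a clone would pass every proposed check.

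Would that happen often enough to matter? Coming directly from wild type, the mutant presumably recombines normally, and several plasmid copies offer that homology in every generation. Even if I guess only one event per ten thousand divisions, a colony would already contain recombinants. Without an advantage they should stay rare. But if restored uptake doubles their growth rate, about thirteen doublings of the other cells would bring them to parity, which is only a couple of subcultures. Antibiotic selection could also favour integration if the vector is unstable. Three clones would all face the same pressures, and the empty vector, lacking homology, would not reveal the problem.

So I expect little or no binding protein initially, but see a substantial risk of restored or mixed expression, especially on a sugar this transporter carries. I can't predict how many clones would be affected, but restoration would make the protein look dispensable.

I would order the sugars but not list these clones as binding-protein nulls. I would build an in-frame deletion of the binding-protein gene, which also spares any later operon genes, and confirm the protein's absence in the cultures used for uptake.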